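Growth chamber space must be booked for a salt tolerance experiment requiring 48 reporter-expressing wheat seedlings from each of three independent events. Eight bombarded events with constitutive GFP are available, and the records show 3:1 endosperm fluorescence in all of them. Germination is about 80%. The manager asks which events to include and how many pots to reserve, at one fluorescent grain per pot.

Booking 48/0.8 = 60 pots per event risks a shortfall, averaging roughly a tenth but occasionally total. A usable plant must both germinate and express GFP, and embryos can stay dark despite constitutive promoters and 3:1 endosperm fluorescence.

Let p be the probability that a seedling from a fluorescent grain expresses. Then N pots yield 0.8Np usable plants, so N = 60/p before any safety margin.

Measure p for each event beforehand by germinating scored grains, including dark ones, and pairing the tissue scores. As p approaches zero, no booking suffices, so choose three events with high p.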